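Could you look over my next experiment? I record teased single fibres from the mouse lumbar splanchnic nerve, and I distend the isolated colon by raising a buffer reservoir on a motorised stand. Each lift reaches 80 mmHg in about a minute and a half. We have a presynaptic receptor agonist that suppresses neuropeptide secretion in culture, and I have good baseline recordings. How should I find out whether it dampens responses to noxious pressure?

Change the lift first. Such a short distension evokes firing with no detectable substance P contribution, so your agonist could work perfectly and show nothing. Prolonged, high pressure brings out a peptide-dependent share of roughly a third.

1. Add atropine and nifedipine, 10 µM each, to suppress contractions.
2. Make two slow reference lifts to 40 mmHg and confirm that they agree. Keeping them mild should limit early release.
3. Give separate preparations agonist, vehicle or 10 µM aprepitant, and maintain treatment throughout.
4. Raise the reservoir once to 120 mmHg, about 163 cm of water, over about 10 minutes.
5. Calculate 100 × (firing − resting firing) / (peak increase during the second reference lift). Compare pressure-response curves and their areas, treating each preparation as one replicate, and check that compliance is unchanged.

The evidence is thin, does not separate duration from pressure, and involves pressures above the physiological range. Aprepitant, an NK1 antagonist, is therefore your essential check. If it fails to reduce firing, a negative agonist result tells you nothing. Test short lifts separately, since inhibition there too would suggest altered transduction or excitability.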